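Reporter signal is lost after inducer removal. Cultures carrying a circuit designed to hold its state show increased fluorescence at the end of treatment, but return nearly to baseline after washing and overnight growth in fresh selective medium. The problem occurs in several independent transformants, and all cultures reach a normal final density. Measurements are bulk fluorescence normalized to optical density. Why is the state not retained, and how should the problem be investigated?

The likeliest explanation is that the circuit never latches in most cells: induction raises reporter expression, which growth then dilutes. Alternatively, cells switch stably but are outgrown by unswitched cells, or they switch and then revert. Bulk fluorescence cannot separate these, and a normal final density does not exclude a growth disadvantage. Failure in several transformants points to design or conditions rather than a chance mutation.

Measure single cells by flow cytometry or microscopy at washout, every two hours for about eight hours, and the next morning. Include uninduced and continuously induced controls, and compare at similar densities. A whole population dimming by about half per doubling suggests failure to latch. A bright subpopulation that stays bright but becomes rarer suggests competition or occasional reversion. Dilute a parallel culture about every three hours, since some toggles lose their state as growth slows.

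Also plate without inducer at washout. Bright colonies that stay bright on restreaking show that memory works and implicate competition or the overnight growth conditions, while sectoring suggests instability. For a recombinase circuit, check the junctions by PCR, since dark cells with switched DNA indicate an expression problem.

If latching fails, increase inducer dose and duration. A dose that works continuously can be too low to flip a toggle in a short treatment, so try up to ten times the usual dose at several durations, checking that growth stays normal. If that doesn't help, strengthen the feedback or recombinase expression. For competition, lower reporter expression or copy number and shorten outgrowth. For reversion, rebalance a toggle's repressors or reduce any leaky excisionase expression. If tuning fails, a unidirectional serine integrase switch on the chromosome is a robust fallback.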